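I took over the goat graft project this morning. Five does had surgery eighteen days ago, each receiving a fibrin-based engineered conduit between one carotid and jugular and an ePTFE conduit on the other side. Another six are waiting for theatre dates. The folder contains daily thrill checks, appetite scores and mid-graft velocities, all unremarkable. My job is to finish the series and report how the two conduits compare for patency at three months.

These readings come from arterial blood rushing through a conduit into a vein that also drains the head. The vein wall can thicken near the junction with either material, while the thrill persists. My folder therefore tells me that the grafts are open, but little about how well blood leaves the brain. If both jugulars tighten, which can take only about four weeks, a doe could develop brain edema and need euthanasia.

We are approaching that point, so I will get both outflows imaged tomorrow and weekly thereafter. Any doe with two narrowed veins goes straight to the vet and onto closer observation, however lively she seems. We need agreed humane endpoints, and the barn staff must raise an emergency for a swollen head, dullness, head pressing, ataxia, blindness or seizures.

For the waiting six, I will request one randomly assigned conduit apiece, keeping the other jugular intact.

Reports conflict, and I cannot say how common this is. I will check through our serial images and by examining the veins and brain of any doe lost early.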